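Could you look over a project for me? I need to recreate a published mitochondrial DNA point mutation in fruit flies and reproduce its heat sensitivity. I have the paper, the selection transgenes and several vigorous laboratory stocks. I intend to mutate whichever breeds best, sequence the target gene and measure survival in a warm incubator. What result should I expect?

A mitochondrial mutation's effect can depend entirely on an otherwise harmless variant in another mitochondrial gene. CoI T300I, for example, kills warm flies with CoIII leucine 109 but spares those with the commoner proline. Neither vigor nor target sequencing reveals this, so predict nothing yet. Compare your stocks' whole mtDNA coding regions with the original mutant's, choose the closest match carrying any known required variant, and pass it through females in every cross. Nobody knows how often other alleles behave this way, so pilot yours against its unmutated donor.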